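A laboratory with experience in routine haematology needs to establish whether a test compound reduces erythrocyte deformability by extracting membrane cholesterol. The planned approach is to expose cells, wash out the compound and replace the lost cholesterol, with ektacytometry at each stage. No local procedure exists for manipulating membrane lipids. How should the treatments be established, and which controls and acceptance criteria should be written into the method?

Establish depletion and repletion with methyl-β-cyclodextrin (MβCD) before testing the compound. Incubate fresh, washed cells at 10% haematocrit with 1, 2.5 and 5 mM MβCD for 30 minutes at 37 °C, selecting conditions that remove 20 to 30% of cholesterol. Wash three times, then reload with filtered, commercial cholesterol-MβCD complex, starting at 1 to 2.5 mM MβCD for 30 to 60 minutes. Titrate carefully, because overloading is easy. At each stage, assay cholesterol enzymatically in lipid extracts, normalised to cell count.

Content can recover while cholesterol-enriched domains at the cell rim stay missing. Check your regimen by labelling live cells with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C) and counting rim and central domains by confocal microscopy.

Include unwashed blood, vehicle controls taken through every wash, MβCD depletion and rescue, compound followed by mock repletion, and complex alone. Use at least three donors.

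Reasonable starting criteria, to be confirmed in pilot runs, are haemolysis below 2%, buffer osmolality of 285 to 300 mOsm/kg, MCV and MCHC within 5% of baseline in vehicle controls, and restored cholesterol within 10% of control, with domain number and position within control variation. Vehicle elongation should match unwashed blood within established repeatability.

Attribute the effect to extraction only if the compound lowers cholesterol, repletion restores deformability while mock repletion does not, and matched MβCD depletion reproduces the defect. Failed rescue with rim domains still missing is inconclusive, since they may contribute to deformability. Moderate depletion may barely alter elongation, so a larger effect from the compound suggests another mechanism. Osmotic gradient ektacytometry then helps distinguish dehydration from surface loss.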